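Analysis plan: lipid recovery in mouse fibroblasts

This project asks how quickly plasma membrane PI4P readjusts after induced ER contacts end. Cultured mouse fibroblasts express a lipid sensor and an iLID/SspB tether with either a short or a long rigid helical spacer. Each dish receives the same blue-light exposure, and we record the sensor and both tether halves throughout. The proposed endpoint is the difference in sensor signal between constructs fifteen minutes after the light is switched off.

A quick endpoint comparison could attribute to lipid handling a difference caused by lingering contacts. Longer rigid spacers produce faster-forming, larger contacts that dissolve later and less completely, contrary to effective-concentration reasoning.

We will therefore fit contact area in expression-matched cells to A(t) = P + (A_peak − P)exp(−k_off·t), with the plateau P free. Lipid readings will be accompanied by the half-time, ln2/k_off, and residual fraction, (P − A₀)/(A_peak − A₀). Cells will count as released only once area returns to its baseline, A₀. Extended recordings will test whether any plateau lasts.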